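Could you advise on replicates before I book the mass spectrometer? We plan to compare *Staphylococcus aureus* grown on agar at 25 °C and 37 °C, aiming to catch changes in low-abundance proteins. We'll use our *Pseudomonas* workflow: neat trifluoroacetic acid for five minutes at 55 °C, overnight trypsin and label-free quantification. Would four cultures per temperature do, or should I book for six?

Before settling that, notice that you're borrowing an extraction from a thin-walled organism for a thick-walled one. When a barrier keeps material out of an assay, it does so in every replicate, and the results agree while all falling short. In whole mouse embryos, for instance, RNA probes can miss weak facial expression that sections reveal, perhaps because they penetrate the tissue badly.

Your acid may meet a comparable obstacle in the staphylococcal wall. Whatever the mechanism, it performs well on *Pseudomonas aeruginosa* but can cost about two-thirds of the identifiable peptides in *S. aureus*. Six cultures won't give you statistics on proteins that are never detected, and the temperature response would look narrower than it is.

Switch to bead-beating first. Heat 2 OD units in 500 µL of 2% SDS for 10 minutes at 95 °C, beat with 0.1 mm silica for three rounds of 45 seconds at 6.5 m/s, spin, and clean up by SP3. Check the lysis by counting peptides from your own strain, as killing and protein yield look fine either way. Pilot three independent cultures like this, and use the variation among their low-abundance proteins to choose between four and six.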